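A retinal anatomist would naturally assume that crisp labelling means a complete count. Yet fish retinas processed to reveal a pigment's RNA can show beautifully stained cone cells and still yield low densities, probably because the harsh procedure detaches some cones.

Similarly, a concentrated stock of baculovirus, a laboratory delivery vehicle, can deliver genes almost normally after filtration while delivering far less protein. Its loose envelope probably tears. In each case, a durable feature passes inspection while a delicate one is lost.

**Exercise**

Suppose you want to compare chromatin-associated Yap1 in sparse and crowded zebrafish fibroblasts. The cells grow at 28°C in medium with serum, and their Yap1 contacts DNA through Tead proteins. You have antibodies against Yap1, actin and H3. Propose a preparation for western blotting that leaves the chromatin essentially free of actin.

**Solution**

Removing actin demands rough treatment, which threatens anything held indirectly. Yap1 corresponds to the vulnerable cones or protein cargo, and H3 to the genes that still arrive. Binding could read low enough to conceal an effect of crowding.

In fish this is conjecture, and mammalian results vary between laboratories without explanation. Localization alone would call for ordinary fractionation checked by immunofluorescence. Here, stabilize intact cells with the cleavable crosslinker DSP (1 mM in PBS, 30 minutes), quench with Tris, and extract with 6 M guanidine. Rinse the pellet thoroughly and heat with DTT. Actin should go while Yap1 remains. Measure washout by omitting DSP, and compare the trend with stained cultures.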